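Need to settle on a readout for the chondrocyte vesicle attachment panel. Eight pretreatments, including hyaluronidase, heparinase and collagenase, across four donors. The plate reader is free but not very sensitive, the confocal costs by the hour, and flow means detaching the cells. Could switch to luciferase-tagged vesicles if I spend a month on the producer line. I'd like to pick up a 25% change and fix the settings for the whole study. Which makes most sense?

I'd use the confocal, with automated imaging in glass-bottom 96-well plates to limit the hours. It keeps the matrix you're testing intact, whereas detaching cells for flow strips it along with bound vesicles.

Bind for an hour at 4°C, wash, fix, and take short stacks at six preset fields per well. Run triplicate wells, with untreated and label-only controls on every plate. Measure fluorescence per cell and compare within donors.

Before locking settings, pilot a subsaturating dose against 75% of that dose on two days. That tests technical sensitivity, though four donors will only reveal a 25% change if they respond consistently. Leave headroom to about five times control, since heparan sulfate can obstruct attachment and removing it can double binding or more in fibroblasts. The direction varies between systems, so check your gain on heparinase-treated chondrocytes.

Read the pilot on the plate reader too, and use it if it separates the doses cleanly. Luciferase earns its month only if imaging fails or many more panels are coming.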